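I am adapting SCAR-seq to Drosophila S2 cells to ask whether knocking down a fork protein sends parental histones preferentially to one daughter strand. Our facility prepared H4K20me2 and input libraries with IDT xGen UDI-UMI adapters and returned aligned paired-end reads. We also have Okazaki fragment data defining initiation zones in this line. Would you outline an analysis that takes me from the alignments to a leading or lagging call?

Your reads originate from EdU-labelled strands purified out of immunoprecipitated nucleosomes, and library construction determines which way they map. Generic adapter geometry predicts that read 1 matches the labelled strand. Your adapters, however, are said to yield the complement, so the standard score would give the right size of bias on the wrong strand.

1. Split fragments by read 1 into forward (F) and reverse (R), with no other strand swapping.
2. Compute counts per million in 1 kb bins, smooth, subtract stranded input, set negatives to zero and drop poorly covered bins. Tune the smoothing for flies.
3. Calculate **(R − F)/(R + F)**, the negative of the standard score.
4. Average across initiation zones. Values rising from negative on the left to positive on the right signify leading bias.

Before making the call, have the facility prepare a known sample identically, such as H4K20me2 from mouse MCM2-2A cells, which strongly favours leading strands. The adapter claim traces to manufacturer information with no mechanism given, so let this sample settle the sign. Your Okazaki data alone cannot do so.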